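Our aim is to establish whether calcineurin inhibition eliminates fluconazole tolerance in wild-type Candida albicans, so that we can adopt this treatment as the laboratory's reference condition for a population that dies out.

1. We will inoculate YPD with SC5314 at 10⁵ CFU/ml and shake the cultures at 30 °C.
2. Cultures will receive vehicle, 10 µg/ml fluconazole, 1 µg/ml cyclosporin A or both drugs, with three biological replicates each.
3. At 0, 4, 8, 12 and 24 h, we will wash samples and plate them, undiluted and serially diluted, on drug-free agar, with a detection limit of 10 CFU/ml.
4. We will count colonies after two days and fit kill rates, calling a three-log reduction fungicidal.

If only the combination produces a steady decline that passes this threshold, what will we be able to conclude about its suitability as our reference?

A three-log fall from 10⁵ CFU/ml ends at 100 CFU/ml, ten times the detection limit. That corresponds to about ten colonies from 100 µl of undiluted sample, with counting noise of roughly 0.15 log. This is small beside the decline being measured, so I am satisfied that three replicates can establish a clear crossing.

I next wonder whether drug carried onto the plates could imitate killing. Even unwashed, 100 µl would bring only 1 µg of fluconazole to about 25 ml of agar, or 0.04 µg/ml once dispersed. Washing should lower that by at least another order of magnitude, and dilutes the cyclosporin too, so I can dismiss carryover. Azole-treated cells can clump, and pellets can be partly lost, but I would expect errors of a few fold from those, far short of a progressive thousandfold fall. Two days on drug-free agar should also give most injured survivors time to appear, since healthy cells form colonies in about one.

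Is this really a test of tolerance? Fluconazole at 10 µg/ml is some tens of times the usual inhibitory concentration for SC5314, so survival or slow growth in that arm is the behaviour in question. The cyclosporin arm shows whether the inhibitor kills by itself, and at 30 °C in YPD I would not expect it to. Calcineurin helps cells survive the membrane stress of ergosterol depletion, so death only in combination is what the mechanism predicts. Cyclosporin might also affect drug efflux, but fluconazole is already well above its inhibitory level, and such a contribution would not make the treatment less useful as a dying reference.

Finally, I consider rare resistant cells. Would I see them, or any other survivors able to grow, within 24 hours? A small growing fraction stays hidden while the dying majority outnumbers it, so the curve could fall steadily throughout our sampling and turn upward afterwards. At the threshold, a 10 ml culture still holds about a thousand viable cells in rich medium. Tolerance is also slow growth that usually becomes apparent over two or three days, so we would be stopping before the behaviour we hope to exclude had time to show.

The result would establish that the combination is fungicidal over 24 hours under these conditions, but would leave open whether tolerance is eliminated or the population dies out. I would keep the same cultures running and add counts at 48 and 72 hours, including cultures whose earlier plates were blank. I would adopt the reference only if counts fall below detection and remain there at 72 hours in all three replicates. If they rebound, it is a reference for early killing only.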